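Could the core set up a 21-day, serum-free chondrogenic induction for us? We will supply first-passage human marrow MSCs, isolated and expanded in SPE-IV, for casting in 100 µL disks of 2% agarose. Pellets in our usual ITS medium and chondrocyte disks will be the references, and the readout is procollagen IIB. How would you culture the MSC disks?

Your cells will be suspended singly, whereas your recipe is meant for cells packed together. A lean medium can stop being enough when the surroundings change, possibly because neighbours and attachment were helping the cells survive. Agarose offers little of either. Your pellets keep their contacts and chondrocytes tolerate the gel, so both references could look healthy while the MSC disks die, and you might blame the casting.

Pellet medium alone can fail to keep these MSCs alive in agarose by day 10. We would therefore add 5% SPE-IV to the complete ITS chondrogenic medium, from casting through every feed, which preserves viability and still permits differentiation. Please send some with the cells. We would feed daily for three days, then every two to four days. Since the dose rests on limited evidence, we would also compare live/dead staining in undigested disks, with and without it, around day 10.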